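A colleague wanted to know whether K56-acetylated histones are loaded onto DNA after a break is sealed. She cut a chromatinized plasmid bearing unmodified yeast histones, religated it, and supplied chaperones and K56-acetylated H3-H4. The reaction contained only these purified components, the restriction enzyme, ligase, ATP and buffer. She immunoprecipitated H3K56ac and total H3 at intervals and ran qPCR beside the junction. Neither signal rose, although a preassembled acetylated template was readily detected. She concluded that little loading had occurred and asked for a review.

Her reading is sound. A flat H3K56ac trace can mislead at a repaired break in living budding yeast, where sirtuins appear to remove the mark about as fast as it is delivered. In that setting, one adds 25 mM nicotinamide to a parallel culture and looks for a short-lived local increase.

That explanation requires a deacetylase, and her reaction was built from purified components that include none. It also lacks NAD+, which sirtuins consume. Any acetylated histone loaded onto this plasmid should keep its mark, so nicotinamide would have nothing to inhibit.

She should finish the analysis in the ordinary way. Express each immunoprecipitation as a fraction of input, divide the H3K56ac value by the H3 value, and compare each time point with the start. Report total H3 alongside the ratio. The preassembled template shows that the antibody works, and the unchanged H3 independently supports her conclusion that loading was below the detection limit.

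Her next effort belongs with the reaction itself, checking ligation efficiency, chaperone activity and whether there is free DNA available near the junction.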